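A low glucose yield from cellulose powder invites the conclusion that the powder contains little cellulose. Yet the customary hour in strong sulfuric acid leaves some coarse grades partly undissolved, probably because acid enters their packed interiors slowly. Milling and longer swelling recover more glucose from the same material.

Any assay that counts only what its reagent reaches can confuse inaccessibility with absence, as the following case illustrates.

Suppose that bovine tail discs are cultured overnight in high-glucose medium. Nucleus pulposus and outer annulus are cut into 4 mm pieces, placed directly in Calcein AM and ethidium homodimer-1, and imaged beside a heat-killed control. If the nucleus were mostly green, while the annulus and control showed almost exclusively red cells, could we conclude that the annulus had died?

The comparison spans materials of very different density. A reagent generally reaches less of the denser one, so equal contents can give unequal signals. Outer annulus corresponds to the coarse powder, Calcein AM to the acid, and green cells to recovered glucose. The analogy cannot tell us that ethidium still labels dead cells in this tissue, but it does. A few dead cells can therefore dominate the count and mimic regional death.

The conclusion would be unsupported. Even in small pieces, calcein can miss living outer annulus cells, probably through poor penetration, so that healthy tissue reads about 3% viable instead of about 90%. Repeat the experiment, incubating pieces in 1 mg/mL Collagenase P for 1 hour at 37°C before staining. The killed control looks red whether calcein works or not, so include freshly dissected tissue from every region, and require roughly 85% viability or better there before interpreting the cultures.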